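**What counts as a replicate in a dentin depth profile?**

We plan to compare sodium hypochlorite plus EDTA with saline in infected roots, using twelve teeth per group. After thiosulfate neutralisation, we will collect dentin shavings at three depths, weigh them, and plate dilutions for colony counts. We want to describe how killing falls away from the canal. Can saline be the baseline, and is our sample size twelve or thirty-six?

**Best answer**

Your samples contain a chemically altered solid as well as bacteria, so first consider whether that solid could supply any of the reading. It can when an assay detects a label that surfaces retain. With SYTO 9/propidium iodide, hypochlorite-treated dentin can fluoresce red without bacteria, particularly after EDTA, probably because eroded matrix keeps dye. That imitates a killing gradient, and saline cannot control for it.

You are counting colonies, though. No dye is involved, and eroded dentin cannot grow into a colony, so this artifact leaves your counts unaffected.

Use saline as planned. You have twelve independent replicates per group, each measured three times. Model the counts, allowing for dilution and dentin mass, with treatment, depth, their interaction and a random intercept for tooth.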